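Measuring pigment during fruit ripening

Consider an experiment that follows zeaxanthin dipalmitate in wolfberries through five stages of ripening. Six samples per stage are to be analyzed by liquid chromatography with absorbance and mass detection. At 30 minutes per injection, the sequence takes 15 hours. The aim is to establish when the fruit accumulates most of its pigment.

Run this sequence with the autosampler at 20 °C. Although refrigeration is customary for carotenoids, this diester can lose roughly half its signal in six hours at 10 °C, so ripe fruit injected late could appear poor in pigment. Slow crystallization is the likely, though unproven, cause, and it can occur even with methyl tert-butyl ether (MTBE) in the vial.

Control oxidation chemically, with 0.1–0.2% butylated hydroxytoluene. Extract about 80 mg of fresh fruit per mL of 2:1 ethanol:hexane, partition with water and hexane, and re-extract with hexane. Dry under nitrogen and store at −20 °C. Immediately before the run, dissolve each residue in 0.3 mL of MTBE per 50 mg of tissue, add twice that volume of ethanol, and filter.

Because losses probably depend on concentration and matrix, first inject the richest extract hourly for 15 hours. Fit area against time, and express drift as 100 × slope / intercept, in percent per hour. Assess repeatability only after any trend has been removed.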